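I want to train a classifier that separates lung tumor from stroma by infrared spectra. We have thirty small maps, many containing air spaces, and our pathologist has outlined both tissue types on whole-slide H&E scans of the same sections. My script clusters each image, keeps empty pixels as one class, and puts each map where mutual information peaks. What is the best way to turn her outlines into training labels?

Labels copied from those placements could come from the wrong piece of lung, and your classifier would learn the errors. Mutual information (MI) is blind to what your empty class means. Tumor that consistently covers glass earns credit, so glass-rich windows can outrank the correct one.

Redo the placement first. Define empty pixels by low integrated absorbance before scattering correction, which would make them appear absorbing. In the scans, take the near-white pixels after subtracting the glass color in optical density space. Equalize pixel sizes and cluster the remainder by k-means, starting with eight spectral and ten color groups.

Then choose the position with the greatest restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b). Here MI includes the empty class, m is the share of pixels empty in exactly one image, and b is the share empty in both. Use α = 0.25 and a single log base, omitting the last term at b = 0. This discourages tissue on glass while leaving tissue pairings unconstrained.

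Transfer outlines only where alveolar walls coincide, m is small, and the position holds for α from 0.2 to 0.4 and for different cluster counts.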